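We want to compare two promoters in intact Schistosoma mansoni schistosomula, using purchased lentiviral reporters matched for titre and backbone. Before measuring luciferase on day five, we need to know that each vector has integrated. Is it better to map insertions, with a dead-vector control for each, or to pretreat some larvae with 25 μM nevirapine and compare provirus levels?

Unequal dosing is the usual worry in a promoter comparison, but your matched titres take care of that.

The weak point is asking a drug in the medium to stop an enzyme within an animal. If too little gets there, real events look like background. You could then blame a dim reporter on failed integration when its promoter is simply weak.

Expect nevirapine-treated schistosomula to give about as much provirus signal as untreated ones, even with integration and even though this drug requires no activation. The evidence is slim, and exclusion or efflux is only a suggested cause.

Map the insertions. For each DNase-treated vector, include an equal dose heated for two hours at 65°C, which should give far less relative provirus. Require junctions with the vector end plus 30 or more uniquely mapped host bases, and report separately those with the terminal CA directly against host DNA. Once both vectors pass these checks, compare their light output.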